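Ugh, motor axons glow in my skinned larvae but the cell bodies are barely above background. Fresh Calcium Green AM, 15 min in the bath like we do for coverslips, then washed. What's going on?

Most likely 15 minutes is too short. The dye seems to enter motor axons in the muscle and spread back to the somata, so glowing axons are a good start. Try a full hour in the dark, then wash well. Use about 40 µM (50 µg in 20 µl of DMSO with 20% Pluronic, diluted 1:50 in Ringer's), since coverslip recipes are usually much weaker. Keep removing only the skin, because clearing muscle can cut those axons.

It's also possible that the somata are loaded but quiet, since healthy cells are dim at rest. Check this on your current prep: allow 30 minutes after washing for de-esterification, make sure any tricaine is gone, and give a brief tail shock while imaging. If they flash, you have usable loading.

If an hour doesn't help, backfill with Calcium Green dextran (10,000 MW). Inject about 1 nl of a 20 to 25% solution into two or three muscle segments of intact, anesthetized larvae, let them recover overnight, and image the ventral cord on that side. Damaged axons carry it back, which also tells you the cells are motor neurons.

For a same-day fallback, make 10 mM AM dye in DMSO with 20% Pluronic, dilute tenfold in saline, filter, and puff it directly into the cord through a patch pipette. For this method only, clear the muscle over a segment or two first, and wait an hour before imaging. You'll label interneurons too, so be cautious about cell identity.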